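How much does the right size prove? Plant geneticists look for a PCR product of a predicted length as evidence of gene replacement. Yet that product can appear without a heritable replacement, possibly because the introduced DNA recreates the same junction and settles elsewhere. Testing offspring reveals whether the intended gene was really replaced.

Protein chemists face something similar when counting subunits by passage through a sizing column. Because shape and dissociation affect the journey, six subunits can pass for four. Both measurements give the anticipated answer for an unanticipated object.

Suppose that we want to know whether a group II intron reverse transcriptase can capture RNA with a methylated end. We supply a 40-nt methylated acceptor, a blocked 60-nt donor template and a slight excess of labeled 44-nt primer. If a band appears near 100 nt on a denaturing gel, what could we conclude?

Like the PCR product or the column peak, the band would establish an apparent size. Calling it capture could credit the enzyme with copying an RNA that it barely touches. Fortunately, no offspring are needed here, since the alternatives differ in sequence.

The enzyme can hop onto another donor, internally or at its blocked end, and spare primer seems able to start directly at template ends. Either route can give about 100 nt without acceptor. Run a reaction omitting acceptor, and sequence the complete reaction's longer bands using amplification that doesn't depend on acceptor sequence. Count as capture only the fraction in which a finished donor copy runs on into acceptor.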